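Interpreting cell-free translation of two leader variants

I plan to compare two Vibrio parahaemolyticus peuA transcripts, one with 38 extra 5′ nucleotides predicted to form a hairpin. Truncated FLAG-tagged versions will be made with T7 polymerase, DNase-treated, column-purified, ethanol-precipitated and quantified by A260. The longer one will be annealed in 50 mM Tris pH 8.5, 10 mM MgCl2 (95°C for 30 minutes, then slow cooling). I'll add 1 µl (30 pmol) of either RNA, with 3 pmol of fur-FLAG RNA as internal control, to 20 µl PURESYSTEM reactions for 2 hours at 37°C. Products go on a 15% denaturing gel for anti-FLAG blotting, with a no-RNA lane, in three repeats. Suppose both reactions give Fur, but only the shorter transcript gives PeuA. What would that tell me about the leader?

Let's draw the path of each RNA and ask whether both reach the ribosome intact. They share transcription, clean-up and precipitation, and A260 measured afterwards accounts for losses there. Degradation during translation is also a small concern, because PURESYSTEM has little nuclease activity and Fur appears in both reactions.

Then the paths split. Only the longer RNA spends 30 minutes at 95°C in 10 mM magnesium. Magnesium promotes attack by the ribose 2′ hydroxyl on the neighbouring phosphate, and heat accelerates this enormously. These are essentially the conditions used to fragment RNA deliberately, where a few minutes gives pieces of a few hundred bases or less. Tris becomes less alkaline when hot, but not enough to protect the RNA, and the hairpin will be melted.

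How much damage would we need? A single break between the ribosome-binding site and the end of the tagged coding sequence prevents that molecule from giving the expected product. After half an hour plus slow cooling, we should expect multiple breaks per transcript and very few intact copies, even from 30 pmol. Our controls would miss this. Fragments still absorb at 260 nm, and the fur RNA was never heated, so Fur only shows that the translation mix works.

So this result would tell us essentially nothing about the leader. The longer transcript has most likely been destroyed, and we would see no PeuA whether or not its hairpin blocks translation. We should refold both RNAs identically, heating for about two minutes at 70 to 80°C without magnesium, then cooling and adding magnesium at 37°C or below. We then check their integrity on a denaturing RNA gel before and after translation. If the intact longer RNA still gives no PeuA, we can infer that the leader inhibits translation, and test the hairpin with disrupting and compensatory mutations.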